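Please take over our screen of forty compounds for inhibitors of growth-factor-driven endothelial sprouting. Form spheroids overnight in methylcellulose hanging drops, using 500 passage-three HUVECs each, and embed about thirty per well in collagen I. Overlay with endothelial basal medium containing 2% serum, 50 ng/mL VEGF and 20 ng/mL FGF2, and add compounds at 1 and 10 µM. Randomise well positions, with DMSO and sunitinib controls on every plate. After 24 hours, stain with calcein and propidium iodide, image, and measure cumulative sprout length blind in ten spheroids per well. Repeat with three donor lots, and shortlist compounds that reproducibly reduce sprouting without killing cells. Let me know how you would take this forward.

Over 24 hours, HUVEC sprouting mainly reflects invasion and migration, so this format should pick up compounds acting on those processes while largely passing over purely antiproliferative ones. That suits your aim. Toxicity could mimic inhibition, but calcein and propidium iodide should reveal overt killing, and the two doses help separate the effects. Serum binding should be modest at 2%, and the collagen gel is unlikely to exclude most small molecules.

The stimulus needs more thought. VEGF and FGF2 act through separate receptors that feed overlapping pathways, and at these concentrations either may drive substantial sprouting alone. Does that make the mixture wrong for your question? A blocker of just one receptor may score only partially, but you are shortlisting inhibitors of growth-factor-driven sprouting, and a strong combined stimulus gives a wide window for finding them. Relying on one medium becomes misleading when a culture has a second way to make vessels, as differentiating stem-cell spheroids do, assembling networks even without supplements. A drug can then abolish vessels in one medium and spare them in another. Purified HUVECs sprout only modestly in low serum without added factors, so there is no comparable process here to screen separately.

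I would go ahead with all forty compounds in 50 ng/mL VEGF plus 20 ng/mL FGF2, keeping your DMSO and sunitinib controls, and shortlist those that reduce sprouting across the three lots without killing cells.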